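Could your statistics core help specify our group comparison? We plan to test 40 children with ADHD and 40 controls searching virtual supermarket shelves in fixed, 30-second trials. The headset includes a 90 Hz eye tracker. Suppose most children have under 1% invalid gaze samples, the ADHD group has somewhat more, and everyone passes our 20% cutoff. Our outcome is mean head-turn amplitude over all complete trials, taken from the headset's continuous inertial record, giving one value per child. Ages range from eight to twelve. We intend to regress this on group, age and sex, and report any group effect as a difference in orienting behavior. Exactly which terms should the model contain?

The tempting extra term is the percentage of invalid gaze samples, since it differs by group. Tracking loss can distort fixation counts and durations by breaking up the gaze record. Your outcome, however, comes from the continuous inertial record, which carries on when the tracker loses the eyes. Everyone passes the cutoff, so gaze quality doesn't select who enters the analysis either. Larger head turns might themselves cause some tracking loss, in which case adjusting for it could remove part of the real group difference. I would leave it out.

Next I'd consider unequal observation time, but fixed 30-second trials prevent faster searchers from contributing shorter records. With one mean per child, there are also no repeated observations calling for a random effect. Could fidgeting contribute to head movement? It could, though that concerns how you define a turn, and the same definition applied to both groups gives a fair comparison of amplitude without another covariate.

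Age plausibly affects how children divide a gaze shift between eyes and head, and a linear term is reasonable across eight to twelve years. Sex is worth retaining because ADHD samples often differ from controls in its balance. Nothing in your question calls for interactions, and 80 children would estimate them imprecisely.

I'm comfortable with the model as you proposed it. Regress mean head-turn amplitude on an intercept, group, continuous age and sex, and report the group coefficient with its 95% confidence interval as the adjusted difference in head orienting during the task.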